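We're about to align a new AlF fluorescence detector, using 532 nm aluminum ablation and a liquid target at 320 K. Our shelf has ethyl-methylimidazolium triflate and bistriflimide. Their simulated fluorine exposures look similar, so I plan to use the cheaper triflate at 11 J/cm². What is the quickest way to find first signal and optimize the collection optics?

Load the bistriflimide. Similar exposure doesn't mean similar AlF output: triflate is 10–15 times weaker even at 42 J/cm², so you could mistake a working detector for a misaligned one.

Find the signal near 42 J/cm², which gives bistriflimide about three times its brightness at 11, then adjust timing and optics. If you need triflate later, alternate it with bistriflimide at that high fluence and base your averaging on the integrated signal ratio. For alignment, leave the triflate on the shelf.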